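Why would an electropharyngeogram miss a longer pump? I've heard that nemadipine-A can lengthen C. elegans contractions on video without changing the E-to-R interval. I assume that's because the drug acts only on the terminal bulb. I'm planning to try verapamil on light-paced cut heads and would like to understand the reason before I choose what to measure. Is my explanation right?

The mismatch does occur, but its cause is unsettled. In paced, intact wild-type worms, nemadipine-A makes contractions roughly a third longer, while cut heads given a brief, lower dose can show no significant E-to-R change.

The terminal bulb is one candidate. It repolarizes at the small r spike, after the corpus does at R, and a little evidence suggests that E-to-r captures the lengthening. But the entire pump might lengthen, with the effect missed through weak or short treatment, few animals or automated scoring. Reports also vary from lab to lab, and the mismatch isn't established for verapamil, so test it in your own recordings.

Pace at 1 Hz and hand-mark E, R and r on the same pumps, blind to treatment. Treat an unreadable r as missing and report how many were scorable per group. Run two-sided tests on per-animal changes in E-to-R and R-to-r.

A change in R-to-r means you should add E-to-r to your report. A steady R-to-r means you can keep E-to-R. If both are flat, try more verapamil or a longer exposure.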